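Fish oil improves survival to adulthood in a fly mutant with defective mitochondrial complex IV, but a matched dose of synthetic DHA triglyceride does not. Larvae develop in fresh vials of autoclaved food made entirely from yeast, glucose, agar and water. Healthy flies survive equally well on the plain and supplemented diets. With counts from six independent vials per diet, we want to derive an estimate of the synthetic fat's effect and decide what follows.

The food contains no preservative, which determines how simple the model can be. Write a vial's surviving fraction as

S = b + tx + ap + ixp + e.

Here b is baseline survival, x marks supplementation and p marks a preservative, each as 0 or 1. Their effects are t and a, their interaction is i, and e is variation among vials.

Subtracting the expected control value from the expected supplemented value leaves t + ip. When animals with damaged mitochondria eat a mitochondrial stressor such as nipagin, a negative i can conceal a positive t. Food with and without the additive is then needed. Here p = 0, so the ordinary comparison estimates t directly.

Calculate D, the mean supplemented survival minus the mean control survival. Because the vials are independent, its standard error is √(s₁²/6 + s₀²/6), where s₁ and s₀ are the groups' standard deviations. Report a Welch confidence interval.

If that interval excludes a useful gain, conclude that this preparation does not usefully rescue at this dose, and examine purity, dose, uptake and combinations. If it is too wide to tell, add vials.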